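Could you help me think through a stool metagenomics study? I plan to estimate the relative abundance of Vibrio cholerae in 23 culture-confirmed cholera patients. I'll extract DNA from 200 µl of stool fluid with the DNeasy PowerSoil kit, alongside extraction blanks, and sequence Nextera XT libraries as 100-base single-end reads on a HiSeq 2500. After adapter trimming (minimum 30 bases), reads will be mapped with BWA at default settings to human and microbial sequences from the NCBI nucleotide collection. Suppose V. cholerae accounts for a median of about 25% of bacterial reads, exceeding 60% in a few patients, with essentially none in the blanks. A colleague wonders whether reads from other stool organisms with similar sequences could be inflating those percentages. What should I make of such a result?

It helps to follow the DNA from stool to percentage. Cholera purging washes out much of the resident flora while shedding very large numbers of vibrios, so a large share is biologically reasonable. Extracting the fluid directly retains both intact cells and much of their released DNA, although bacteria in mucus flecks may be undersampled unless you mix well. Vibrios lyse easily, and tougher Gram-positive cells may be partly left behind, but bead beating limits that bias. Their moderate GC content poses no special difficulty for Nextera.

Your colleague's concern enters at alignment. Ribosomal genes, mobile elements and very short reads can match several species, and BWA picks arbitrarily among equally good hits. However, those shared regions are a small part of a roughly 4 Mb genome, and most 100-base reads from ordinary gut bacteria are too divergent to align to it. With their own relatives in the database, they also have better places to go. Misassignment could create a trace detection, but explaining 25% would require an abundant close relative, such as V. mimicus, being misread in most of your culture-confirmed patients. That is very unlikely. The blanks cannot test this, but coverage can: real signal will spread across both chromosomes, whereas cross-mapping will pile up in a few regions.

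The last loss is from the denominator. Reads from poorly represented gut organisms may stay unmapped, raising the share of everything identified. Halving your estimate would require as many unmapped bacterial reads as mapped ones, so report the unmapped fraction. Even that would leave V. cholerae a major component.

I would take the result at face value: V. cholerae typically contributes about a quarter of the identified bacterial reads and dominates in a few patients. Describe it as relative read abundance, since it does not measure viable cells per millilitre.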